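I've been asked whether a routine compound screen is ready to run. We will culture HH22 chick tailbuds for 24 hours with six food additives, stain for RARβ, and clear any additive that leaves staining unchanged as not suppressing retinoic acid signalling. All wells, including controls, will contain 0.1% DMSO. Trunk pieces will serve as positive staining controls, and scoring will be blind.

Solvent effects are the obvious objection, but DMSO is matched throughout.

What bothers me is that we acquit on the behaviour of one downstream gene. A pathway can be working without meeting that gene's particular needs, and then the gene says little about it. I remember that some sensory-mutant worms depend on the regulator DAF-16 for long life, yet induce neither of its standard reporter genes. Nobody knows why.

If our marker barely registers normal tailbud signalling, an inhibitor has almost nothing to reduce. I'd be comparing faint with faint and clearing an active compound. The trunk pieces would look excellent regardless.

And RARβ is known to be weak in the late chick tailbud despite active signalling, so we aren't ready. I'll switch to Crabp2, which does show activity there, perhaps because it has DR1/DR2 response elements where RARβ has DR5. Before testing any additives, I'll run tailbuds for 24 hours with vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram, developing everything together. Both treatments should lower Crabp2, the antagonists in about three quarters of specimens, so each group needs several explants. I'll approve the screen once I can see that drop in tailbud tissue.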